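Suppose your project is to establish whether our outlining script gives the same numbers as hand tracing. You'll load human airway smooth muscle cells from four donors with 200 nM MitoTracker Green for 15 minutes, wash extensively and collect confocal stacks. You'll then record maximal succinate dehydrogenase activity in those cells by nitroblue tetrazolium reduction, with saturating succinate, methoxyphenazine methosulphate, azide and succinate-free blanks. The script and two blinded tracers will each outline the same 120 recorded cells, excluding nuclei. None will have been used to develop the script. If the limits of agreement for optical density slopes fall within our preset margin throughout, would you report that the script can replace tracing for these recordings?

I am comparing ways of outlining identical recordings, so a problem matters if it makes the outlines seem to agree when they would otherwise give different numbers.

I start with MitoTracker Green, which accumulates in mitochondria and reacts with protein thiols. Washing will not remove bound dye, and confocal illumination could add some photodamage, so succinate dehydrogenase activity might be altered. But the script and both tracers inherit exactly the same alteration in each cell. That could affect absolute activity without invalidating their agreement. The dye also absorbs light, though mainly near 490 nm, away from the usual formazan measurement near 570 nm, and a constant offset drops out of a slope.

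Methoxyphenazine methosulphate can support background tetrazolium reduction, which the succinate-free blanks address. Azide and accumulating formazan could change cell shape or edge contrast, making boundaries harder to place. Those difficulties are present in the test images, however, so any resulting disagreement counts against the script as it should.

Could the comparison itself be too forgiving? The cells were not used in development, the tracers are blinded, and having two shows me how much hand tracing varies. Different outlines might yield similar slopes, but slopes are the numbers I need. With 120 independent cells, each limit of agreement would have a 95% uncertainty of about 0.3 standard deviations of the differences. Clustering within four donors could widen that, but agreement holding throughout leaves little room for a consequential donor-specific or activity-dependent failure in this material, and my claim extends only to these recordings.

I see little risk that the agreement would be misleading. Yes, if the preset margin is met throughout, I would report that the script can replace hand tracing for optical density slopes in these recordings.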